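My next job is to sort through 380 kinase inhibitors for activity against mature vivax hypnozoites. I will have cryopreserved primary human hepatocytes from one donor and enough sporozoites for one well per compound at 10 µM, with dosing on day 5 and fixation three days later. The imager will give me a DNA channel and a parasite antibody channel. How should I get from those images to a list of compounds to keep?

My instinct is to rank by hypnozoite count, but I need to read the DNA channel first. Parasite numbers often climb back up at doses that injure hepatocytes, so I could throw away an inhibitor that works at 1 µM. Injury can also produce a falsely low count.

Any well about 20% or more below vehicle in host nuclei stays undecided, whatever its parasite count. I may rescue only a few compounds, but I will titrate all of these and keep those that inhibit reproducibly at doses where the nuclei are intact.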